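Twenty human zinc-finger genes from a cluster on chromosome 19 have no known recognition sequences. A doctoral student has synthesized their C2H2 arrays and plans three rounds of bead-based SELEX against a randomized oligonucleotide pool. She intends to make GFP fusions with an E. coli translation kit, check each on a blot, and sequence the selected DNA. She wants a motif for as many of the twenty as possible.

SELEX reads arise from repeated competition. If a site is retained r times as well as background, its relative abundance after n rounds rises by roughly rⁿ. Active protein with r = 10 gives a thousandfold gain in three rounds. Inactive protein has r near 1 and gives nothing, however much is present. Since GFP signal and band size do not measure r, neither can certify a preparation.

The quantity to maximize is thus the fraction of preparations that bind specifically. Expected motifs equal candidates multiplied by that fraction, which depends heavily on source. Twenty arrays should give around two from bacterial translation, three or four from human lysate despite its native origin, and ten or so from wheat germ extract. These are loose estimates, which matched constructs run together can test.

She should therefore express N-terminal eGFP fusions from an SP6 vector in coupled wheat germ reactions, using 5 µL per selection per round. She should capture them on anti-GFP beads, select in zinc-supplemented buffer, and judge each by reproducible enrichment, saving lysate for second attempts.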